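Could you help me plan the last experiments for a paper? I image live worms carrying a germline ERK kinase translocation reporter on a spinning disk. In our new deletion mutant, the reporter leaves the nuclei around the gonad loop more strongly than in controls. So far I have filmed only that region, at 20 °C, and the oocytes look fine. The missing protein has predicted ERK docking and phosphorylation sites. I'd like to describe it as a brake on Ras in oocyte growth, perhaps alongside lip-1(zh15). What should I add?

Cross the deletion into both activated let-60 and weak mpk-1, and measure oocytes before calling it a brake. Losing a brake should shrink the small let-60 oocytes further and bring the large mpk-1 oocytes toward normal. If it rescues let-60 and aggravates mpk-1, your protein promotes this output. Run wild type, singles and doubles at 20 and 25 °C, since a deletion can have temperature-dependent effects too.

I would start there because rskn-1 mutants have extra active MPK-1 in the loop and normal oocytes, yet act like reduced signaling in those crosses. Your reporter detects kinase activity toward itself, which need not track oocyte growth. If your protein really is a substrate, it could relay the signal while also damping the kinase, so take suppression seriously. That mechanism remains a hypothesis for RSKN-1, whose interactions rest on largely qualitative images of one allele.

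Next, film the whole arm, treating early pachytene, midpachytene, loop and proximal oocytes as separate measurements. Ras is thought to make oocytes small by activating MPK-1 too soon, in early pachytene, and hurrying meiosis along. Your movies miss that region.

Confirm the map with diphospho-MPK-1 antibody. Tag each genotype's gonads with its own marker antibody, combine them for staining, and photograph them on a shared slide using wild type to set exposure. If the excess stays in the loop and oocytes remain normal, you have no basis for expecting Ras enhancement. Even small oocytes would need these tests, since ooc-5 mutants make them with normal staining.

Then check HTP-1 phosphorylation, and look for pachytene nuclei beyond the loop, which would fit lower output.

Finally, treat zh15 as another unknown. Different labs find its staining lower, unchanged or higher, and nobody knows why. Include it in the pooled staining, measure its oocytes, and see whether weak mpk-1 improves or worsens any defect.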